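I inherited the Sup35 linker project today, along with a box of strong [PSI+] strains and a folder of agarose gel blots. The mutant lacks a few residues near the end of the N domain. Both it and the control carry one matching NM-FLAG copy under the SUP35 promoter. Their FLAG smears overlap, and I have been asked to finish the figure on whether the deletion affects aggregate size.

These smears come from polymers built of two proteins, full-length Sup35 and a fragment missing the C domain. So I haven't yet seen what the mutant does alone. The careful construct design is tempting to trust, but even one natively expressed, mutation-matched NM copy can wipe out a size shift. More FLAG blots won't help.

What I need first is the pair with no NM-FLAG. I'll check that Sup35 levels match, run a semi-denaturing gel and probe for Sup35 itself. That becomes the main panel.

Do I need FLAG at all? If we want pull-downs later, I'll place it between M and C in full-length copies of each allele. Those strains must reproduce the direction and rough size of any untagged difference on the same gel before I use them.

I shouldn't assume something is hidden, since the evidence for masking is slim and some mutants are unaffected. For now, my legend will read, "No size difference was detectable in the presence of NM-FLAG."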